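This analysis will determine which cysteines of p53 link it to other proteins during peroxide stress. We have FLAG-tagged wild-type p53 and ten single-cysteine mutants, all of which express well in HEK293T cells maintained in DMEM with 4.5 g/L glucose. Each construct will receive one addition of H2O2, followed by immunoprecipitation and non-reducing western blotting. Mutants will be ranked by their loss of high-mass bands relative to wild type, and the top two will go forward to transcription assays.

Ranking requires a clear wild-type signal, which high-glucose culture can almost abolish, probably by supporting disulfide reduction. We will therefore both grow and treat cells in 1 g/L glucose DMEM. Changing to PBS just for exposure does not recover the complexes.

Because evidence is limited and adaptation time is unknown, we will first compare overnight and several-day adaptation against high glucose, using wild type with untreated and diamide controls. Mutants will be scored, as complexed over total p53, only once wild type shows peroxide-induced bands that collapse on reduction.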